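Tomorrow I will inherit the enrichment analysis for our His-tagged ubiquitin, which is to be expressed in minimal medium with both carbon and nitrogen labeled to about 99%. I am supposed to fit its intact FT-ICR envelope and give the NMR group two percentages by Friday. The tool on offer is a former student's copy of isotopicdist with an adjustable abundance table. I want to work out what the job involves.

These envelopes arise from leftover ¹²C and ¹⁴N, whose contributions look alike except for minute mass differences. That makes 1 ppm matching necessary, yet edited isotopicdist can stray beyond 15 ppm for proteins this enriched.

Before questioning the spectrometer, I'll see whether the lightest peak at 100% lands on the unlabeled monoisotopic mass, tag included, plus 1.0033548 Da for each carbon and 0.9970349 Da for each nitrogen. I'll check 99% centroids against js-emass as well. If either strays about 1 ppm or more, I'll adopt js-emass and recheck. Then I'll fit both percentages at 1 ppm.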